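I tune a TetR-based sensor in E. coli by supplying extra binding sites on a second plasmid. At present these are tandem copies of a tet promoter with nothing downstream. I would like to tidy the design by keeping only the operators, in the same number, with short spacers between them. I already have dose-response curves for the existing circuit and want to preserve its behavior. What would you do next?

Use fewer operators. Bare sites sequester TetR more effectively than sites within promoters, even geneless ones, so an equal-count swap should increase leak, reduce fold induction and lower the half-maximal inducer concentration.

Build several shorter arrays with varied 10–30 bp spacers, no sigma factor binding elements and a downstream terminator. Titrate them beside your original and the empty backbone, extending to lower doses. Keep the shortest that adequately reproduces your midpoint, leak and fold induction. The ranking rests on limited evidence and has no established conversion factor, so let your curves set the number.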